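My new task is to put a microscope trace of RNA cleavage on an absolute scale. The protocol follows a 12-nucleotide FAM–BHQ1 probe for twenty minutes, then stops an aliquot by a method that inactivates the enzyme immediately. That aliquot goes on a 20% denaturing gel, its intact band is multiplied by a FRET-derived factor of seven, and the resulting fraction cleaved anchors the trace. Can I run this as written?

Continued cutting on the way to the gel would spoil the anchor, but the immediate stop covers that.

What bothers me is a number worked out for one kind of case and trusted in another. It brings along the original's typical magnitudes, and overshoots wherever those were larger. Vector doses meant to reach many cells overshoot like this when used to seed a few vascular lesions in newborn mice, where rare events suffice and vessels are possibly more susceptible.

My seven describes a probe with a functioning quencher, whereas the scanner sees one that has been electrophoresed. If seven overshoots, I'll count too much intact RNA, and every point on the trace will inherit a low anchor.

And BHQ1 can lose most of its quenching in such gels, probably through chemical modification that no distance calculation includes. With intact probe around 60% as bright as product, true 50% cleavage would come out near 20%.

So I'll amend the protocol. I'll add equimolar intact and fully cleaved lanes, scan before staining, and replace seven with their measured cleaved-to-intact ratio, f. The aliquot's fraction cleaved is product/(product + f × intact). Then I'll subtract an inactive-enzyme control from the microscope trace and scale its twenty-minute point to that fraction.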